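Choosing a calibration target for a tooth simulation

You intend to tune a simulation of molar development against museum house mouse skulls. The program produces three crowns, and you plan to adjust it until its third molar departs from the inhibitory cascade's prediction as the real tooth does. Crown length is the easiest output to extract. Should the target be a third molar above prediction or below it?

Tooth size data begin as distances across a crown. Length uses one distance, while rectangular area multiplies it by width. Each area ratio between teeth is therefore a length ratio times a width ratio, and those ratios can follow different trends along the row.

This can reverse a calibration target. In cotton mice, the average third molar is about a tenth longer than predicted, while its length-times-width area falls short by somewhat less than a tenth. Tuning a general size parameter to those teeth would push it in opposite directions depending on the measure. Whether house mice behave this way remains an open question, so check your skulls before tuning.

1. Choose specimens with complete rows. Take maximum length and width on all three molars, and multiply them for area.
2. Keeping the specimens the same, evaluate M3/M1 = 2(M2/M1) − 1 once for length and once for area. Write down the direction of each departure. This is the essential step, because one analysis cannot expose a disagreement.
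3. To gauge how firm the directions are, consider calculating D = (M3 − 2 × M2 + M1)/M1 for each individual and measure. Values above zero mean larger than predicted. Bootstrap individuals to obtain a 95% interval for each mean.
4. When both intervals lie on one side of zero, record that direction as holding for length and length-times-width area. In any other case, record separate results, and enter "no clear departure" for an interval that crosses zero.
5. Extract the same two measures from the simulated crowns, and compare each with its museum counterpart.

If the measures disagree, do not discard whichever is harder to fit, since neither has been shown to represent development better. Set two calibration targets, one for length and one for area, and judge every parameter setting against both.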